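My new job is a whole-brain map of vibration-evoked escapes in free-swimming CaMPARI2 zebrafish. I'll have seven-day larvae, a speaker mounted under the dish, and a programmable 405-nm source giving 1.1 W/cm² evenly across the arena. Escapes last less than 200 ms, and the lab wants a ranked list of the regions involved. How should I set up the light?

Fish wandering into dim corners needn't worry me, since the whole arena is evenly lit.

The harder part is that I must choose when to record, and the only clock I can see is the behavior. A molecular recorder has its own response time. Scheduling around the visible event can mean collecting before the molecules have caught up.

If I flash as soon as the tail settles, I may spend my light on CaMPARI2 that isn't yet readily converted. Responsive regions would sink toward background, and my ranking would be partly noise.

The useful delay has to be found by experiment. For these escapes, an onset 500-750 ms after the stimulus can beat 250 ms in both strength and consistency, probably owing to calcium buildup and sluggish indicator switching. That hasn't held uniformly across labs, so I'll pilot 250, 500, 750 and 1,000 ms, about ten fish apiece, judging auditory and reticulospinal regions listed in advance.

My provisional program is 100 stimuli, 45 s apart, with control pulses ending at stimulus onset. Experimental fish will get a 250-ms pulse starting at 750 ms, unless the pilot favors another delay.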